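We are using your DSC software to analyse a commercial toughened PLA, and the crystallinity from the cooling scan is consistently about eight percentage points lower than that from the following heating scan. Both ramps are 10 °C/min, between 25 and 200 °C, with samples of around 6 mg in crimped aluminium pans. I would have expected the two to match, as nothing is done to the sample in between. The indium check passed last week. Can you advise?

Most likely your sample crystallises further during heating, and that extra material is being counted in the melting peak. PLA often does this at 10 °C/min, and eight points is only about 7.5 J/g on a 93 J/g basis. A passed indium check makes calibration an unlikely cause.

Please check these in order:

1. Look for a broad exotherm around 90 to 130 °C and a small one just before melting. Subtract both from the melting enthalpy, or integrate from just above the glass transition to beyond melting in one operation. If you see no broad exotherm, use the single integration with a baseline extrapolated from the melt. In PLA plasticised with polyethylene glycol, and possibly in your grade, crystals can grow too gradually to show a peak.
2. Check the cooling integration, as a shallow crystallisation tail is easily lost. Subtract an empty-pan run and extend the limits towards the glass transition.
3. Check whether the toughener melts within your PLA peak, using the supplier's data. Exclude its contribution and apply the same PLA mass fraction to both scans.

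A gap between peak areas can legitimately remain, because crystallising near 100 °C releases less heat than melting near 170 °C absorbs. A temperature-dependent reference enthalpy corrects for this.

The quickest test is to repeat the same cooling, then heat at 30 °C/min, leaving less time to crystallise. A smaller melting peak points to the first cause, while an unchanged one points to integration or the temperature effect. If the gap persists, X-ray diffraction on a cooled sample gives an independent value.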